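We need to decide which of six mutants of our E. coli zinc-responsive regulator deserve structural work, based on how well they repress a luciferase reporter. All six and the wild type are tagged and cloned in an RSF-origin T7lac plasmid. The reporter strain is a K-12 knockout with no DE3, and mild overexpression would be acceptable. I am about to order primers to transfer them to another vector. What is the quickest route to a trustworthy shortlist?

Put your current plasmids into the knockout and run an IPTG series first: 0, 3, 5, 10, 15, 100 and 1000 µM. High-copy T7lac constructs can be tunable and exceed native levels even without T7 polymerase, so the transfer may be unnecessary. Immunoblot at one culture density, normalizing to total protein. Rank repression at doses giving equal regulator, each with an empty-vector control, or poorly expressed mutants will look defective. This has not been widely tested, so order those primers if your blot shows no protein or no dose response.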